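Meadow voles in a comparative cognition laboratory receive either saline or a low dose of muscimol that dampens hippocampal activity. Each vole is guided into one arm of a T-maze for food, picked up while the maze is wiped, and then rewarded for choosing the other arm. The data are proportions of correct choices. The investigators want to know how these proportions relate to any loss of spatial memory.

Suppose, for illustration, that room-based memory succeeds with probability s, arm recognition independently succeeds with probability c, and the vole otherwise guesses. Then accuracy = 1 − (1 − s)(1 − c)/2. When c is high, lowering s barely shows, and wiping spares visual and tactile recognition. To remove that route, add a pretrained condition on a cross maze blocked into a T. Rotate it unpredictably by 90° or 180° between runs, defining start, block, and reward by room position. Ideally, accuracy becomes (1 + s)/2. This extrapolates from rats, so verify that saline-treated voles comfortably beat chance.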